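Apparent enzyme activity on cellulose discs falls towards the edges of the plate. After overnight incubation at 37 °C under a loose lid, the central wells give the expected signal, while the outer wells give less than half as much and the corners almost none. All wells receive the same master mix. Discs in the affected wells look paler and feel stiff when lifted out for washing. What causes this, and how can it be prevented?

This is almost certainly evaporation. Under a loose lid, the outer wells lose water fastest and the corners fastest of all. The pale, stiff discs have dried out, which stops the reaction early.

Seal the plate with adhesive foil or a well-fitting silicone mat, pressing firmly around every rim, and put it in a closed box lined with wet paper towels. Prewarm the box to 37 °C and keep it away from the incubator fan. Use only the inner wells, filling the perimeter with water (about 200 µl per well in a 96-well plate). If the assay allows, increase the reaction volume or shorten the incubation. For discs moistened with only a few tens of microlitres, individually capped tubes are the safest alternative.

To confirm the fix, run one plate with identical reactions in every well, including the edges, and weigh it before and after incubation. Aim to lose less than about 5% of the liquid, with no edge pattern in the signal. If a gradient remains although the discs stay wet, suspect uneven temperature, and prewarm the plates and avoid stacking them.

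Repeat the affected measurements, since there is no reliable way to correct for when each disc dried. The central wells may have lost water too, so their signal could shift once the plate is sealed.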